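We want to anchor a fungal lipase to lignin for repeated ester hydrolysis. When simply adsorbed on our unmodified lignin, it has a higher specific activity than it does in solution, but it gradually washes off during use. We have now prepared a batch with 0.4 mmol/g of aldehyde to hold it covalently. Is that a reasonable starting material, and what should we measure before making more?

Yes, start with that batch. Lightly functionalized lignin causes trouble for enzymes that are inactivated by its hydrophobic surface. Yours becomes more active on bare lignin, as many lipases do on hydrophobic supports. Covering the backbone could remove that benefit, and you only need enough bonds to stop leaching.

Offer about 5 mg protein per gram in an amine-free buffer, and follow the supernatant until its activity stops falling. Binding yield is the activity lost from solution divided by the activity offered. Reduce the linkages with sodium borohydride, checking on a small sample that the lipase tolerates this, and wash.

Next, measure activity per gram of solid and divide bound specific activity by the soluble value to obtain recovery. Use your adsorbed preparation at equal loading as the benchmark. Take both through repeated hydrolyses, assaying the separated liquid for escaped lipase each time.

If the anchored enzyme remains active and stays put, scale up. Raise the aldehyde content only if it continues to leak.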